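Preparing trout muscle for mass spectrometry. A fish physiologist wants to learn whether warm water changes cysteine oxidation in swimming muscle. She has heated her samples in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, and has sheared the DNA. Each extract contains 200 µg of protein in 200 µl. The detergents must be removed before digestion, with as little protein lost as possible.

Capture the protein on carboxylate magnetic beads directly at pH 6.0, using the procedure called SP3. Mix each extract with 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol, and shake for five more. Collect magnetically and wash twice with 80% ethanol. Expect roughly 90% capture or better. Repulsion between negative beads and SDS-coated protein suggests heavy losses, but ethanol probably aggregates unfolded protein onto the beads regardless. Raising the pH is unnecessary. Because the evidence is mammalian, check one trout supernatant on a gel.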